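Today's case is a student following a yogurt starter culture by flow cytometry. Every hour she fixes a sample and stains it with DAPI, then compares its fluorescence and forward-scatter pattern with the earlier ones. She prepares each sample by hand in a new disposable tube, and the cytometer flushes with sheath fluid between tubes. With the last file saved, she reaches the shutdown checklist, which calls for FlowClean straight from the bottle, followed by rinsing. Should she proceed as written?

Yes, she should use it at full strength and rinse as the checklist says.

Think about when we would answer differently. Some automated samplers fix and stain every sample in one shared syringe and set of chambers, with cleaner and two water rinses in between. There, neat or even 10% FlowClean can alter DAPI fingerprints, probably because leftover droplets of protease and detergent act on the next cells while they incubate. For that job you would mix one part cleaner with 99 parts ultrapure water, and you would still allow for roughly 1–4% carryover.

Now ask where her cells incubate. Each batch sits in a new tube that has never held cleaner. The cells enter the instrument already stained, and FlowClean goes in only after the day's measurements are over. It has no route into her staining reaction.

What she is doing is routine cytometer maintenance, which the dilute wash does not replace. So she runs the cleaner as supplied, completes the rinses, switches off, and compares her patterns as planned.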